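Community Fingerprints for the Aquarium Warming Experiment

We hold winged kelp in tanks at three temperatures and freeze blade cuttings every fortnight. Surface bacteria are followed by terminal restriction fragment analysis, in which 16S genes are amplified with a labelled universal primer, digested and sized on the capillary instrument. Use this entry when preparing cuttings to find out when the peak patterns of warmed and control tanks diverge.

1. Wash the bacteria off the thawed cuttings, using 1.5–5 g in sterile phosphate-buffered saline with 1% BFR Peroxyvir for two hours at 180 rpm and 25 °C. This detergent–enzyme blend releases biofilm. Swabs wound the blade and pick up chloroplast DNA, which competes in PCR and produces host peaks, just as it produces unwanted reads in sequencing.
2. Centrifuge for 15 minutes at 300 × g and save the supernatant, so that algal scraps are gone before lysis.
3. Centrifuge that for 10 minutes at 10,000 × g and 4 °C to concentrate intact bacteria.
4. Start with QIAamp Fast DNA Stool for the pellet. Getting rid of kelp inhibitors counts for more than DNA quantity, and soil kits that use beads can retain more chloroplast template.
5. Run PCR on neat, 1:10 and 1:100 extracts. If only dilutions amplify, inhibitors remain, so repurify.
6. Before a full series, fingerprint washed and swabbed triplicates beside reagent blanks and a ground-tissue extract, which helps locate likely host peaks. The supporting evidence is narrow and comes from sequencing.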